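A dose of the hormone αMSH too small to do anything alone can, I read, let an apparently useless extract switch on pigment genes. Cultured pigment cells lack the skin neighbours that normally supply it. What interests me is that an input tested without its partner can give a perfectly reproducible, misleading negative.

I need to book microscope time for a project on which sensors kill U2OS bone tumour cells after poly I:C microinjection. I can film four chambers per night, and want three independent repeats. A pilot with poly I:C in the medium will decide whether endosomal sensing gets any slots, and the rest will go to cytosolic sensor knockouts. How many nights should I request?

My pilot is the extract without the hormone. It offers endosomal TLR3 its ligand but leaves cytosolic PKR quiet. If I let survival there set the timetable, I could spend every repeat on half an explanation.

In HeLa, the endosomal signal kills very little until PKR's translation block drains cFLIP, which holds back caspase 8. Even with cytoplasmic injection and unresponsive neighbours, fast and complete death needs acidification and the adaptor TRIF. I don't know that U2OS does this, so the booking must let me find out.

I'll request six nights for this question, whatever the pilot shows. Three will compare injected wild-type, PKR knockout, TRIF knockout and double knockout cells. Three will compare buffer injection with RNA injection after no drug, 20 µM chloroquine or 20 mM ammonium chloride. Those days need six hours for pretreatment, and every film must cover 3 to 24 hours so that I catch delayed death.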